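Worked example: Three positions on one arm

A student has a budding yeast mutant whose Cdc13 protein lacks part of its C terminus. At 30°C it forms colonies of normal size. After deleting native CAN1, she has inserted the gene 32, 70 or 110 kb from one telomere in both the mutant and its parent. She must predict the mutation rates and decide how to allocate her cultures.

Colony size suggests that all six strains should match, but it reveals little about rare cells with extensive resection. Their single-stranded DNA can run past 70 kb and is mutable enough to dominate the count. A better forecast, relative to the parent, is about sevenfold at 32 kb, falling through fourfold around 50 kb to twofold at 70 kb. The effect should end near 90 kb, making 110 kb her control. Support for this gradient is limited to one allele and arm, and her series will test whether it transfers.

Twelve cultures per strain is the minimum, and the 70 kb pair deserves more because its expected difference is small. She should propagate at 23°C, run the cultures at 30°C and incubate selection plates at 23°C. Each rate μ follows from μ = f/ln(Nμ), for mutant frequency f and final cell number N. She then compares medians with 95% confidence intervals.

The innermost elevated site shows how far resection reaches in some survivors. It does not give the typical tract length.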